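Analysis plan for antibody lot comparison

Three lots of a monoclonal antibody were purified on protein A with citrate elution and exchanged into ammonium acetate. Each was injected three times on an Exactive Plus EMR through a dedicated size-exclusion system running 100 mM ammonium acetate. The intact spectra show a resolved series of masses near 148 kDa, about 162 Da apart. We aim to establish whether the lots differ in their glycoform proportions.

We first considered whether the solvents could create false glycoforms. Trifluoroacetic acid can do so by forming adducts about 114 Da apart, which may call for low-energy All Ion Fragmentation and a different acid. These samples were prepared in citrate and analyzed in ammonium acetate, so that cause is absent. We will process the existing data conventionally.

1. All nine runs will be deconvolved with identical settings over the monomer elution window.
2. Masses will be matched to the calculated antibody mass plus common glycan pairs, allowing for disulfides and terminal processing. Steps of about 162 Da will be read as hexose differences.
3. Each assigned intensity will be divided by the summed assigned intensity in its run.
4. Species exceeding a fixed threshold in all three injections of a lot will be reported with their means and standard deviations.
5. Differences between lots will be presented alongside injection repeatability, which reflects analytical variation only.

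Compositions will be described as proposed, because intact mass cannot distinguish an additional galactose from glycation.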